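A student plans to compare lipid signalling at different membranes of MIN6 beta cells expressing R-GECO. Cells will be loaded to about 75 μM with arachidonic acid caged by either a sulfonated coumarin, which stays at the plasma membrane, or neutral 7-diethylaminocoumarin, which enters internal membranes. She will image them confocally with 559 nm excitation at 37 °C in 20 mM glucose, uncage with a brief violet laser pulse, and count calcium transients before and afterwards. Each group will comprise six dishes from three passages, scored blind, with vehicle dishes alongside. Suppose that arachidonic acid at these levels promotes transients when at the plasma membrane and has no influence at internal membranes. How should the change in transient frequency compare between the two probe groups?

Let's start with what local uncaging relies on. It works most cleanly for a messenger that stays near its release site until it acts, such as a two-chain lipid held in one membrane. We also need the cells to ignore the light and the spent cage.

Free arachidonic acid only partly meets the first condition. With a single chain, it flips across bilayers and moves between membranes readily, so some released inside could reach the surface. To erase our contrast, though, it would have to build up there to a similarly effective level. Internal membranes offer a much larger area to partition into, binding proteins buffer the free acid, and conversion to acyl-CoA removes it. The sulfonated probe, meanwhile, delivers its whole pulse directly to the responsive membrane. We might therefore see a weak response with the neutral probe, from spillover or a little probe at the surface, but equal responses are less likely.

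Could the photoreaction or the coumarin alcohol change the oscillations? Vehicle dishes lack the chromophore, so they cannot exclude this, and the two cages leave their products in different places. However, the artefact would have to rival the lipid's effect on frequency, which is unlikely after one brief pulse. Imaging at 559 nm causes essentially no further uncaging. Violet light can briefly brighten R-GECO, but we would not mistake that for repeated transients once we omit the flash frames. The same cages carrying an inactive lipid would provide a direct check.

So we expect transient frequency to rise with the sulfonated probe and to change little, if at all, with the neutral probe, relative to flashed vehicle dishes. Since 20 mM glucose already drives oscillations, we compare each dish's after-minus-before change, which should be clearly larger in the sulfonated group.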